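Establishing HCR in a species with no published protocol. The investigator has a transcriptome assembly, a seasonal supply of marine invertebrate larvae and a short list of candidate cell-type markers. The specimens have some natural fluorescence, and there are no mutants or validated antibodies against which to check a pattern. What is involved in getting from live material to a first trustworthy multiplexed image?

The best route is to adapt a published HCR v3 protocol from a similar larva, get one abundant marker working, and only then multiplex. Allow one to two months, and bank material first, because the season is the main constraint.

Relax muscular larvae in isotonic magnesium chloride mixed equally with seawater, then fix in 4% paraformaldehyde in seawater or MOPS with salt. Prepare batches fixed for one hour at room temperature and overnight at 4°C, wash, and dehydrate into methanol for storage at -20°C. Shelled larvae may need EDTA decalcification. Image unstained, fixed specimens in every channel before choosing dyes, reserving the quietest channel, often 647, for the weakest target. Clearing the gut in filtered seawater before fixation reduces algal fluorescence.

Check each transcript's identity and orientation, then design about 20 to 30 split-initiator pairs, screened against the assembly for paralogs and repeats. Give each gene in a panel a different initiator. Include a positive control with predictable anatomy, such as muscle myosin heavy chain.

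Using that control, compare detergent alone with a mild proteinase K treatment followed by postfixation. Start with 4 to 16 nM probe overnight at 37°C, then 60 nM of each snap-cooled hairpin overnight at room temperature. Mesh baskets help because larvae are easily lost in the viscous buffers. If signal is weak, adjust permeabilization first, then increase probe concentration or number. If autofluorescence dominates, try peroxide bleaching before hybridization or spectral unmixing.

Without mutants, the strongest check is to split each probe set into alternating pairs on different initiators and show that both halves label the same cells, so order them that way initially. Run unstained and hairpin-only controls at identical settings. For transcripts too short to split, a conventional riboprobe provides independent support.

Finally, combine three validated markers with DAPI and acquire confocal channels sequentially. The image is trustworthy when each pattern matches its single stain and recurs in ten or more larvae, ideally from two spawnings.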